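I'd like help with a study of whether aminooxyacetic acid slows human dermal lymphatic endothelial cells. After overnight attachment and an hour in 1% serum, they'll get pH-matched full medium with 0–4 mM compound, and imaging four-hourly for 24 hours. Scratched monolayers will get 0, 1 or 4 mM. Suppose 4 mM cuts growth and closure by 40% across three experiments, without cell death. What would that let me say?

A 40% reduction across three experiments is a substantial effect, and your design deals with the simplest artefacts. The medium is pH-matched, the cells remain alive, and 4 mM compound adds only roughly 10 mOsm to a medium of about 300. All groups share the serum step.

Slower division could contribute to slower scratch closure, so it helps to estimate how much. If controls increase roughly 1.5-fold in 24 hours, a 40% smaller gain gives 1.3-fold, or about 13% fewer cells at the end and a smaller gap earlier. That is unlikely to explain the whole closure deficit. A lag already visible in your 8- and 12-hour images would support slower movement. If you mean 40% fewer cells at the end, division has nearly stopped and could account for more of it.

The real limit is what the compound does at 4 mM. Aminooxyacetic acid is often described as an inhibitor of cystathionine β-synthase or of the malate-aspartate shuttle, but it attacks pyridoxal phosphate, the cofactor of many enzymes. At millimolar concentrations, you should expect it to inhibit several transaminases along with both cystathionine β-synthase and γ-lyase. It also traps keto acids such as pyruvate, which media typically contain at around 1 mM. Any of these actions could slow living cells, so the absence of death does not establish selectivity. Assigning a mechanism would take knockdown of the suspected enzyme and a suitable rescue, such as aspartate or a sulfide donor.

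You could say that 4 mM aminooxyacetic acid slows growth and scratch closure in cultured human dermal lymphatic endothelial cells by about 40% over 24 hours without detectable cell death. You could not yet say which enzyme or pathway is responsible.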